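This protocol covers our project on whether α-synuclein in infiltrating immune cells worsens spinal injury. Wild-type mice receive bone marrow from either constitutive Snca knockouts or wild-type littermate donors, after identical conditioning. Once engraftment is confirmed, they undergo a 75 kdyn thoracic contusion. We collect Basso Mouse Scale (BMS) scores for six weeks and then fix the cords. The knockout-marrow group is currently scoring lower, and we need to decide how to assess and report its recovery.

A hasty report might dismiss the lower scores as a dopamine artefact of Snca deletion, and so discard a real effect of the marrow. That concern arises when the injured mouse itself has altered dopamine signalling. Constitutive knockouts can step poorly despite good axon sparing, probably because surviving circuits lack drive, and they warrant scoring before and 15 minutes after a D1/D5 agonist.

Here every recipient is wild type. Marrow transfer does not replace dopamine neurons, so both groups retain Snca in their descending pathways. Follow the standard assessment without an agonist challenge.

1. Check engraftment, general health and impactor records against the preset exclusion criteria. Illness or an irregular impact can change recovery regardless of donor.
2. Confirm that preoperative BMS scores were normal. This shows that conditioning left no obvious walking deficit.
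3. Score on days 1 and 3, then weekly from day 7, using the same two blinded raters. Early scores show whether initial impairment was comparable, and blinding keeps expectations out of borderline calls.
4. Record whether each mouse achieves plantar stepping, meaning a BMS of at least 4. A small numerical difference around this threshold matters functionally.
5. Compare the curves with a repeated-measures model containing donor genotype, day and their interaction. Successive scores from one animal are not independent.
6. Measure spared white matter, and count axons and neurons out to about 600 µm from the epicentre on coded slides. Counts can differ even when area does not, and claims about tissue protection need tissue evidence.
7. Examine the outcomes by sex, because pooling can hide an effect confined to one sex.

If the gap holds up, report it with its confidence interval as poorer locomotor recovery in recipients of knockout marrow.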